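Can something that happens before a test decide its outcome? Slices of mature brain organoids, which are lab-grown neural tissue, attach to coated glass when freshly cut. After floating for a few days they can fail on the same coating, possibly because the cut face heals. Living material arrives already shaped by its recent surroundings.

**Worked case**

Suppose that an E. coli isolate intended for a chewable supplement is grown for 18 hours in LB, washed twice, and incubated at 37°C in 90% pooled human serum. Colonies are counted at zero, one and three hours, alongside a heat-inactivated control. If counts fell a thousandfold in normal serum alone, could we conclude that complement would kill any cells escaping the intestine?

The challenge is tightly controlled, but it samples only one history. Growth in LB corresponds to the floating period, and serum to the glass. The result would therefore describe LB-grown cells, and could overstate the safety of intestinal ones.

The slices cannot tell us the direction of error, and their remedy, less waiting, does not transfer. It is a particular fact, of unknown cause, that a probiotic E. coli killed after LB can multiply in serum after minimal medium. On limited mouse evidence, gut cells resemble the latter cultures.

Grow the isolate in both LB and M9 with 0.4% glucose, match growth phase, and assay promptly. Judge safety on the highest survival, confirming where possible with uncultured cells from the feces of colonized mice.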